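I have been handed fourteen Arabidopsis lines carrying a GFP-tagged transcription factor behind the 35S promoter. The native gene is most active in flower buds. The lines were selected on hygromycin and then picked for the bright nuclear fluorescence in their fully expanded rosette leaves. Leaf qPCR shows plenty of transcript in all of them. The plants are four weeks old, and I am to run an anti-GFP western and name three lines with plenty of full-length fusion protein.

My first decision is what to grind. A constitutively transcribed factor can be missing from leaves, apparently because the proteasome removes it there, while it accumulates where its native gene is active. If that were a risk here, I would wait for buds and investigate blank leaves by treating living cells with MG132.

But these lines were picked for bright nuclei in expanded leaves. That is an observation of protein, in the very tissue I would harvest. Leaves are evidently accumulating the fusion, so an ordinary leaf blot will do the job.

1. I will take about 100 mg of expanded leaf from each of three plants per line, matching leaf position and time of day, and freeze it in liquid nitrogen. Wild-type leaves will be my negative control.
2. I will grind the tissue frozen, extract it in SDS buffer with protease inhibitors, heat it and spin out the debris.
3. After a detergent-compatible protein assay, I will load equal amounts in reducing sample buffer, with one shared extract on every gel so that I can compare membranes.
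4. I will transfer, record a total protein stain and probe with anti-GFP, keeping the exposures below saturation.
5. I will measure the band at the mass of the factor plus about 27 kDa and normalize it to total protein. A band near 27 kDa alone is probably free GFP and will not count.
6. I will keep three independent lines with strong, consistent full-length bands and let the sampled plants set seed.

A band cannot tell me whether the fusion works, so I will recommend the usual mutant complementation before anyone interprets phenotypes. The screen itself needs no bud collection or inhibitor treatment, and I can harvest the leaves this morning.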